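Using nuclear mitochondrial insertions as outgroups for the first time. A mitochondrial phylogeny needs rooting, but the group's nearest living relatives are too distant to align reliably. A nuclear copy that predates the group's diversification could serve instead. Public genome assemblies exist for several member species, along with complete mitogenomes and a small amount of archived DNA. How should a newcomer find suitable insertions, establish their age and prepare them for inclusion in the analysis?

Look for insertions shared at the same nuclear position across the group's deepest split. Shared flanks establish age more reliably than divergence, because nuclear copies usually evolve much more slowly than mitochondria.

Search each assembly with its own mitogenome using blastn with -task blastn, word size 11 and an E-value of 1e-5. Double the query to catch hits crossing the origin, remove redundant hits and join collinear fragments. Start with loci over about 1 kb inside long nuclear contigs, and be wary of near-perfect matches, which may be young or misassembled.

Extract 1 to 2 kb of unique flank on each side and find these in the other assemblies, requiring matching junctions. Presence in all the main lineages puts the insertion before their common nuclear ancestor. An empty site in an outside relative gives an approximate upper bound, and its nuclear flanks may align even when its mitogenome doesn't. If an early-branching lineage lacks an assembly, spend your archived DNA there, on junction PCRs of 100 to 200 bp.

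Align every species' copy of a locus to the same mitogenome and expect nearly equal identities. A copy several points above the rest may have been overwritten with modern mitochondrial sequence during assembly or polishing, which would pull it into the ingroup even though its flanks are right. Check the bases against raw reads anchored in the flanks, and leave out any suspect copy you can't verify. Remove inserted repeats, add the copies to your mitochondrial alignment with MAFFT --addfragments, and mask doubtful regions. Preserve the mitochondrial reading frame, but don't discard copies for having stop codons. Include several species' copies or reconstruct their ancestor, and keep independent insertions as separate tips.

In IQ-TREE, infer the mitochondrial tree alone, then add each insertion in turn, partitioning by codon position and running 1,000 ultrafast bootstraps. Each locus's copies should cluster together, and independent insertions should agree on the root. Agreement matters because introgression or ancestral polymorphism can put even a shared insertion inside the mitochondrial tree. Keep these tips out of any single-rate clock analysis.

If nothing old and long enough survives, compare clock rooting with a nonreversible model, and report the root as uncertain if they disagree.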